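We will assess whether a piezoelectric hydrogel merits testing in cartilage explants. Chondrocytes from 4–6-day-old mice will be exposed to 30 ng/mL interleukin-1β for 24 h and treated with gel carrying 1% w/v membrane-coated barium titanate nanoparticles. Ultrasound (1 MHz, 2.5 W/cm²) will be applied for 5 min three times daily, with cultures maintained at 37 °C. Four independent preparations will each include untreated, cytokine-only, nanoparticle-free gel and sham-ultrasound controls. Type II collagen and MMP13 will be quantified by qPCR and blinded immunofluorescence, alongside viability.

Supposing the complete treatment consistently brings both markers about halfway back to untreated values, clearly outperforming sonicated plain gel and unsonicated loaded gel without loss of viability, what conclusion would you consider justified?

The first consideration is what ultrasound does besides activating the particles. At 2.5 W/cm², it can warm gel and culture plastic even in a 37 °C environment, and it stirs the medium and mechanically stimulates cells. Sonicated plain gel shares most of these effects and performs clearly worse. The particles could add some heating or cavitation, but 1% w/v barium titanate occupies only about 0.17% of the volume, so a large change in bulk heating is unlikely. Local mechanical effects remain possible, although these would change the explanation for the benefit without removing it.

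The materials also have chemistry of their own. Gel and particle surfaces could bind interleukin-1β, the membrane coating could carry active proteins, and leached barium could block potassium channels. To account for the result passively, these effects would have to produce comparable rescue in unsonicated loaded gel, which they do not. Ultrasound might enhance release or binding, but that would still be an action of the complete treatment. Preserved viability and opposite movements of collagen II and MMP13, in both RNA and protein, also argue against toxicity or simple interference with staining.

Finally, 30 ng/mL interleukin-1β far exceeds joint concentrations, so protection might be peculiar to extreme stimulation. That would require the treatment to act only on processes engaged at high doses. Milder stimulation uses largely the same receptor and signalling pathways, and a probably saturating dose is generally a demanding test. The size of the benefit may change, but there is no particular reason to expect it to vanish.

The justified conclusion is that the loaded gel combined with ultrasound partially counters cytokine-induced changes in these markers in young mouse chondrocytes, and merits testing in cartilage explants. The result is consistent with piezoelectric stimulation, although attributing it to that mechanism would need matched non-piezoelectric particles. The explants can then show whether cartilage matrix is actually preserved.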